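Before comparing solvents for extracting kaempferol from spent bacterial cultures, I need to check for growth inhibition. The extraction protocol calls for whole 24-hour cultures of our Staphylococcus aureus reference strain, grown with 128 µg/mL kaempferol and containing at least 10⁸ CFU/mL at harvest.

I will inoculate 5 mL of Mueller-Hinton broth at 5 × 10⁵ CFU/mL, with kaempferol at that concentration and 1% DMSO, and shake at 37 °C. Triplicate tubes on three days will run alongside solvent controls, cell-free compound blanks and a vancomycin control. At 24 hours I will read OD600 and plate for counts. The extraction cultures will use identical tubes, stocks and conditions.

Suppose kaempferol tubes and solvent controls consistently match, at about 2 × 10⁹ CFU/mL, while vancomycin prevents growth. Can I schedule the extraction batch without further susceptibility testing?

A count of 2 × 10⁹ CFU/mL is twenty times what the extraction requires, and ordinary plating error is far smaller than that margin. Kaempferol is poorly soluble in water and could precipitate at 128 µg/mL, raising the OD600 without any growth. My cell-free blanks would reveal much of that, and precipitate cannot form colonies. Clumping of the staphylococci would lower the counts, as would any inhibition carried onto the plates, so neither could make a failing culture pass.

Could the conditions be hiding some activity? DMSO can affect membranes and scavenge radicals, and broth components may bind kaempferol. The compound may also oxidize or come out of solution during a day of shaking. Any of these could make it look less active than it would be elsewhere, which would matter if I were claiming that this strain is insensitive to kaempferol. But my extraction cultures will have the same 1% DMSO, broth, stocks and tubes. Whatever protects the cells in the test will protect them in the batch. Loss of compound could affect how much I later recover, but further susceptibility testing would not measure that.

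A single reading at 24 hours could also miss a longer lag or slower early growth, since treated cultures can catch up once the controls reach stationary phase. I therefore cannot say that growth was never inhibited. The protocol, however, specifies only the viable count at harvest, and I will have measured that directly at the right time. Agreement across three days makes a lucky inoculum unlikely, and the vancomycin result shows that the setup can register inhibition. With no move to larger vessels, I have no change in aeration to allow for.

A dilution series or a time course would not alter my decision, because these tubes are already a rehearsal of the cultures I need. Given those results, I would be very confident of meeting the harvest requirement, and I would schedule the extraction batch without further susceptibility testing.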